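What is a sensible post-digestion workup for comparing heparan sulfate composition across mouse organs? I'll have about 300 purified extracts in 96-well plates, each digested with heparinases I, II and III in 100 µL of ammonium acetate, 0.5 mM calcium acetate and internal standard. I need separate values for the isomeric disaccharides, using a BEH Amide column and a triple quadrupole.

Best answer: It's easy to design a workup entirely around getting rid of the enzyme and forget its buffer. Small solutes survive both heat and size filtration, and over several plates the column gets hundreds of doses of them.

In your mixture, watch the calcium. There is a report of BEH Amide separation failing quickly with less than you're using. It comes from one lab, and the metal's role is presumed, but the cost would be overlapping isomers and inflated values that look like differences between organs.

Include EDTA to keep the column separating, even though you will also heat. When digestion is over, add 5.3 µL of 50 mM EDTA per well. That gives 2.5 mM, roughly five times your buffer calcium. Seal, hold at 95 °C for 10 minutes, and centrifuge for 5 minutes at about 3,400 × g. Spin the supernatant through 30 kDa regenerated cellulose and mix 1:1 with acetonitrile. Don't substitute polyethersulfone or polypropylene plates, which can fill the spectrum with PEG-like peaks. Tissue extracts need their own validation, so check for suppression, and if you lower the EDTA, keep it above total calcium and magnesium.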